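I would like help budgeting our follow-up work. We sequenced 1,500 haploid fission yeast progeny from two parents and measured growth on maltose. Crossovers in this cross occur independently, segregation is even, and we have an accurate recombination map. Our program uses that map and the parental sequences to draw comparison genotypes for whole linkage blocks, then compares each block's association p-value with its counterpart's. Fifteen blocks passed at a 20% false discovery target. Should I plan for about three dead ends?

A hasty review would reject your estimate on seeing Markov model knockoffs paired with marginal p-values, and would send you into a needless rerun.

That pairing can exceed its target in population sequencing, even with 50 hidden states and only common variants. There the model approximates a complicated ancestry. If it captures correlations too weakly, null windows take up more signal from causal variants than their controls do, and errors are undercounted.

Your cross has two known parents, a good map and independent crossovers. Parental origin along each chromosome therefore really is a Markov chain, and your program is given its transition probabilities. Linked null blocks still pick up signal, but their knockoffs pick up just as much, so the comparison is fair.

Go ahead with the existing list. Score real and comparison blocks identically, interpret each block as a whole, and budget for 0.20 × 15, or about three, false leads. Leave some slack, since the target governs an average and a short list can stray well away from it.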